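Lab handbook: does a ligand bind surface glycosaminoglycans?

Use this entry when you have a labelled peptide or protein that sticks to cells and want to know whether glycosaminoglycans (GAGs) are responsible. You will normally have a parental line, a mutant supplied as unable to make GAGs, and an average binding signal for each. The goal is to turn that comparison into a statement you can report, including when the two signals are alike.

Treat the mutant's phenotype as something to measure on the day. Even at low passage, cells making heparan sulfate (HS) may be present and can displace the rest in weeks. An average cannot distinguish this from a ligand that ignores GAGs, and more replicates will not help.

1. **Stain before interpreting.** This is the essential step, since there are no reliable figures for how many stocks are affected. Give both lines about an hour in medium after trypsin. Run anti-HS antibody 10E4 by flow cytometry, using a viability dye and a secondary-only sample to avoid false positives. Read the mutant's positive fraction, f, from its histogram. If those cells bind like the parent, you see only (1 − f) of the true gap between means.

2. **Clone out any mixture.** Dispense 0.5–1 cell per well and inspect by microscope, because wells with two colonies may remain mixed. Test roughly twenty clones, then save an HS-negative one and an HS-positive sibling as its comparator.

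3. **Bank early and keep checking.** Staining alongside experiments detects drift, and frozen vials let you start again.

4. **Bind on ice and read by cytometry.** Cold suppresses internalisation. Remove autofluorescence by taking each clone's unstained median away from its ligand median. Then take the negative clone's result away from the positive clone's to estimate the GAG-dependent part.

5. **Try soluble competitors.** Apply the ligand together with heparin or HS, initially 0.03–3 µg per 100,000 cells. Include hyaluronan because it lacks sulfate. Selective blocking points to sulfated GAGs, but a weak binder can prefer HS-positive cells without measurable blocking.

6. **Match the claim to the checks.** Equal binding is inconclusive without step 1. With a wholly negative mutant, a positive parent and background ruled out, it supports HS independence in that assay. Cationic peptides usually retain some binding, and HS staining cannot tell you whether other GAGs, sialylated glycans or sulfated lipids account for it.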